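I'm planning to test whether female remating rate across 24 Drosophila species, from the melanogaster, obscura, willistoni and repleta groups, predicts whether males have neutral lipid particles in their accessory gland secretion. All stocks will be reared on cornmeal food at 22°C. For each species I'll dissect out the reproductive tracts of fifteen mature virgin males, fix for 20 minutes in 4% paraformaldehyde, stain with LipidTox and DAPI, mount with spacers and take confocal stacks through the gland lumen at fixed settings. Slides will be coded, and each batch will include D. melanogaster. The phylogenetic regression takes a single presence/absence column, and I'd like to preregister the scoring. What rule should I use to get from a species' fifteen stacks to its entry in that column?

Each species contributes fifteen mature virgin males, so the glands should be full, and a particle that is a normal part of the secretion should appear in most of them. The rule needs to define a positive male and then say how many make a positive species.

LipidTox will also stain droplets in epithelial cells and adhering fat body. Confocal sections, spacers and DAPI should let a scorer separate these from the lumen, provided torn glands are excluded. Aqueous fixation without detergent should preserve lipid, but it also leaves the wall standing between dye and secretion. Does anything in the design show that LipidTox gets through in all 24 species?

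The melanogaster control shows it only for melanogaster. Stained epithelial droplets show only that dye reached the wall. Fifteen males guard against individual mishaps, but a barrier typical of a species would give fifteen matching false negatives. Which species, if any, are affected cannot be predicted from these facts, so the risk needs a preparation that bypasses the wall.

I would preregister a one for any species in which most males show discrete stained objects in the secretion. Anything less, even fifteen blank stacks, is provisionally unknown. For those species, deliberately cut open additional glands before staining and score the secretion that remains inside by the same criterion. Particles there earn a one. A zero requires exposed secretion that stays negative, supported by two checks: DIC should show nothing resembling the particles of positive species, and a chemically different dye should also reveal none. Conflicting or untested species stay missing in the regression.

I am confident in the ones and reasonably confident in zeros reached this way, which would mean no detectable neutral lipid particles.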